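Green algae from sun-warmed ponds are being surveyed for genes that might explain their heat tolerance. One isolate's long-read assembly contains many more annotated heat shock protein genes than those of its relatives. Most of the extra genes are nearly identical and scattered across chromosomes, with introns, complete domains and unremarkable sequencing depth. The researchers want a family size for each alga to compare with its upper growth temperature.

Begin with what an assembly contains: the alga's own sequence and everything integrated into it. Large DNA viruses can carry host-like genes, complete with introns. With H host genes and N viral copies carrying k family members each, annotation returns about T = H + kN. Every copy contributes its own reads, so depth cannot separate the terms. Finding H requires examining the surrounding DNA.

1. Genes multiplied within a virus share their neighbors. Therefore, align the candidates' flanks and compare them with known endogenous viruses and repeats. Long shared stretches need not be haplotypes.

2. Shared sequence ends where the element ends. Build a consensus from genomic BLASTN matches and extend it stepwise to both termini, seeking three loci of support throughout. It may span hundreds of kilobases. Selecting only virus-like contigs could discard the very region of interest.

3. Repetition alone does not make an element viral. Annotate it, including spliced genes, and look for viral polymerase, capsid and envelope genes. Use profiles alongside protein searches, because identity may drop below 30%.

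4. Only genes inside the element belong to kN. Map the consensus to the assembly, set the threshold from the observed identities, and intersect the matches with the candidates.

5. N copies of length L occupy about NL bases. Hence N ≈ M/L, where M is the total nonoverlapping matched length. Each insertion has two ends, so N should also approximate J/2, where J counts element-host junctions, including those in telomeric repeats. Compare kN with the near-identical group, then confirm each member's location.

6. N can differ greatly among relatives, so screen every alga. Report viral copies separately and omit them from host gains and losses. Leave ambiguous fragments unresolved, and check the rest for allelism and duplication before comparing counts with temperature.

Evidence for this kind of overcount is narrow, and its frequency in algae is unknown. Old, degraded insertions may defeat reconstruction, while copies in ordinary algal sequence with no link to an element remain host candidates.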